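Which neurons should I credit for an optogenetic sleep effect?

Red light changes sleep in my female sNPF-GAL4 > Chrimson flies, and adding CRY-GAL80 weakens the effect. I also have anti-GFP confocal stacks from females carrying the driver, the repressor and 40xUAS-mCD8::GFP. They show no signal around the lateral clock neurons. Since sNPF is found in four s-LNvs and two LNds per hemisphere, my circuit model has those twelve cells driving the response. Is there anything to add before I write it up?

You need to establish whether the driver labels those cells without the repressor. Probably it hardly does. A GAL4 line may capture only part of a gene's regulation. With sNPF-GAL4, even antibody-stained 40xUAS-mCD8::GFP should be expected to show about zero s-LNvs and LNds in females, and under 0.5 of each per hemisphere in males. Your stacks could look the same whether GAL80 worked or not.

Support for those rates is limited to one line and establishes neither total absence nor a real sex difference, so check as follows.

1. Stain flies lacking GAL80, treating each sex separately. Examine tagged Chrimson too, because counts for one reporter need not transfer to another.

2. Fix around ZT20. Identify clock neurons using Timeless and PDF, and only then score the reporter inside them. Confirm the cross and staining from the mushroom bodies.

3. Calculate r, the positives per hemisphere, and f, the fraction of hemispheres that are countable. Seeing k positives takes about k/(2rf) brains. If r were 0.1 and f were 0.8, a baseline of sixteen cells would cost 100 brains.

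4. If r is near zero, change drivers or report a bound. With no positives in n brains, the 95% upper limit on the fraction of brains with labeling is 1 − 0.05^(1/n), or 26% for ten. List animals, hemispheres, identified cells and positive cells.

5. Test CRY-GAL80 against a driver that reliably labels these clock neurons. Only then does lost signal demonstrate repression.

6. Compare whole brains with and without the repressor. Any other neurons targeted by both sNPF-GAL4 and CRY-GAL80 are candidates for your sleep effect.

Undetectable Chrimson might still be functional, so the clock neurons remain possible contributors. However, the peptide map cannot justify putting twelve activated cells in your model. For now, attribute the repressible part of the effect to the overlap between driver and repressor, with the cells still unidentified.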